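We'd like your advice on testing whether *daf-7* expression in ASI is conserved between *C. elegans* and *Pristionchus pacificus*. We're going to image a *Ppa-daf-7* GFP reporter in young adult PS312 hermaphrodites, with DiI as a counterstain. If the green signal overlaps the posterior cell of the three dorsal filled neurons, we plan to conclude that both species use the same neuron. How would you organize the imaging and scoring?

Reading the posterior cell as ASI is routine in *C. elegans*, but here it could make a difference in expression look like conservation. In your species that cell, AM2, is well supported as ADL by its axon, which bypasses the commissure and branches both dorsally and ventrally. The middle cell, AM4, is likely ASK, and the anterior one, AM9, is likely ADF, given its two cilia and their bulbous base. ASI is thus probably absent from the trio.

Begin with nontransgenic PS312, since DiO fluorescence overlaps GFP. Stain separate batches with DiI and DiO, each at 6.7 µM in M9 for two hours at about 23°C. If DiO's sole dorsal cell per side occupies the trio's posterior position, take it as AM2 and number forward. Otherwise, validate the stain in *C. elegans* and trace axons before assigning expression.

Next, score the reporter against DiI by AM number, following the processes of any green cell that lacks dye. Should GFP fall in the posterior cell, report expression in AM2 (ADL), in contrast to ASI in *C. elegans*.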